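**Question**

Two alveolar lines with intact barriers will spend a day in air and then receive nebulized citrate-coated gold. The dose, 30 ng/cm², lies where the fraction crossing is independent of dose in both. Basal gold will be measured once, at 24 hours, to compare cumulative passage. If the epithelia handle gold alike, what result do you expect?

**Model answer**

Comparing groups on one outcome invites error when a side trait also moves it. Cultures in air can carry surface liquid of very different depths, and a deep layer probably delays particles enough to imitate slow transport. A thin one may encourage clumping at high doses.

Those effects matter chiefly for early samples or heavy loading. This plan has a single late endpoint, by which a lagging culture can catch up, and its dose is within the proportional range for both lines.

I therefore expect similar, small translocated fractions. Run the usual comparison, dividing basal gold by deposited gold, and report it as cumulative passage at 24 hours.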